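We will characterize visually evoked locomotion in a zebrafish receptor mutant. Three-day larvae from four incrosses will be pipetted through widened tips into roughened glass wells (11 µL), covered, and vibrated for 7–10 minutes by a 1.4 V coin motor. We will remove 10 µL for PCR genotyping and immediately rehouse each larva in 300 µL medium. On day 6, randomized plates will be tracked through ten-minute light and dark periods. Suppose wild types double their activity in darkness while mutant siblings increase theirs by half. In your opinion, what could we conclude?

The first consideration is whether live genotyping could leave a behavioural mark. Vibration on roughened glass removes some surface cells, and withdrawing 10 µL briefly leaves each larva in very little liquid. However, the wells are covered, rehousing is immediate, and larval skin repairs itself well within the three days before tracking. All genotypes also receive the same treatment. To create this difference, mild abrasion would have to cause a lasting impairment specifically in mutants, and nothing given suggests such fragility.

The second consideration is that a fold change depends on its baseline. Wild types moving from 10 to 20 units and mutants moving from 10 to 15 would indicate a weaker dark response. Mutants moving from about 13 to 20 would give nearly the same ratio through greater activity in the light. A baseline difference of only a third could therefore alter the description, but the tracking data already contain the absolute values needed to check it.

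The third is how specifically the assay reports vision. Increased swimming in darkness depends on retinal and non-retinal light detection, arousal and motor output, so a receptor could act at several points. Normal morphology, inflated swim bladders and normal swimming in the light would make a general developmental or motor defect unlikely.

Provided the difference holds across the four clutches, the supported conclusion is that the mutants have a blunted relative locomotor response to darkness, with a 50% increase against 100% in their wild-type siblings. They still detect the change in illumination, and the genotyping procedure is an unlikely explanation. With similar light baselines, the result implicates the receptor in producing the full dark-evoked response. Locating the defect in the visual pathway itself would require a further measurement, such as an optokinetic test or electroretinogram.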